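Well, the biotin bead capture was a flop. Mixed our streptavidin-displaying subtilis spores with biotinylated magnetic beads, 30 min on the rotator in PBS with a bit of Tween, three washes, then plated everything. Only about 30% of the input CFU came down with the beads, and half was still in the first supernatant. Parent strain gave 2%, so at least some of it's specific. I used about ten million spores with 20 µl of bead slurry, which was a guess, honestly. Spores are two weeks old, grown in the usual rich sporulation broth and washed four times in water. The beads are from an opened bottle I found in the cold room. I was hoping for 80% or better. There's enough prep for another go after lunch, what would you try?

I'd rerun with more beads and longer contact, and also put fresh beads on the unbound spores. Use 20 and 100 µl of prewashed slurry, each with ten million spores in 200 µl of PBS/Tween plus 0.1% biotin-free BSA. Mix for an hour, allow five minutes on the magnet, and include the parent. If more beads help and the leftovers bind, capture was simply limiting.

If the leftovers won't bind, or capture stays flat, consider these in order:

- Biotin from the rich broth may be occupying the streptavidin. This is my main suspect for a plateau, and water washes won't remove it. Make the next batch by resuspension in defined, biotin-free medium.
- Some spores may display little streptavidin. Stain with fluorescent biotin and anti-streptavidin, if available. Antibody signal without biotin binding suggests blocked or misassembled protein, while neither signal suggests poor display, which calls for another anchor or linker. If the fusion is on a replicating plasmid, a subset may be bare despite keeping the marker, so if you see a mix of stained and unstained spores, try single-copy integration first.
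- The beads may be poor. Check that they bind fluorescent streptavidin, or borrow a fresh bottle.

Your 30% may also be an underestimate, because several spores on one bead or clump give a single colony. Look at the beads under phase, and judge capture by depletion from the supernatant and washes against a no-bead tube. With half unbound, though, counting alone won't get you to 80%.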